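Pyrophosphate exchange is meant to reveal which amino acid an enzyme activates. Its radioactive label reaches ATP only when the reaction reverses, so a working enzyme can score zero, probably because it hardly runs backwards. Trapping the forward product can expose it. An assay that adds a condition loses the positives that cannot meet it.

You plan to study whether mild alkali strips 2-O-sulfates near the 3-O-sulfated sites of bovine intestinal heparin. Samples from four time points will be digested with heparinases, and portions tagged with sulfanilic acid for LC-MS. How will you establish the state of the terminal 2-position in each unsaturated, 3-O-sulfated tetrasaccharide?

Ask whether a candidate test depends on anything beyond that position. The obvious one, cleavage by Δ4,5-glycuronidase, does.

- **The property sought** is amino acid activation there, and a free 2-OH here.
- **The signal** is labelled ATP there, and removal of the terminal sugar here.
- **The added condition** is reversibility there, and probably includes a favourable, 6-O-sulfated neighbour here.
- **The mistake** is calling an active enzyme dead there, and an unsulfated position sulfated here.

You would thus overestimate how much 2-O-sulfate withstands the alkali.

Glycuronidase frequently leaves these tetrasaccharides whole even when the 2-position is free, so use Δ4,5 2-O-sulfatase to test for the sulfate itself. Dilute 100 µL of each tagged digest fivefold in 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits for 24 hours at room temperature. Using untreated aliquots, match shrinking peaks to differently retained products 79.96 Da lighter. Accept each sulfate assignment when the untagged compound also absorbs maximally about 2 nm below a 2-OH reference, near 232 nm.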